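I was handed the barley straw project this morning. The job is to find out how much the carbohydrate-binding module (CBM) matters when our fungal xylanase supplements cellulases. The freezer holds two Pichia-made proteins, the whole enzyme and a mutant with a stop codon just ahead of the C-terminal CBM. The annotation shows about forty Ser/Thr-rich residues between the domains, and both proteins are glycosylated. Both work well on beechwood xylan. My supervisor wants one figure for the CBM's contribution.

Those forty glycosylated residues are still hanging off the mutant. A leftover linker can be a handicap on biomass, so with only this pair I might credit the CBM with several times its net benefit. Nonspecific sticking could be the reason, though that is unproven. The beechwood results cannot reassure me, because an active, stable protein can still carry this penalty. The evidence is limited and conflicting, so I need to test our own linker.

1. I need three proteins from Pichia: the whole enzyme, the existing mutant and the catalytic domain alone.

2. I will locate the final catalytic helix in a homologous structure and put the new stop a few residues past it, before the Ser/Thr run. Cutting tightly could leave the helix incomplete and cost several degrees of stability.

3. I will measure all three melting temperatures and hydrolyze well below the lowest. If the new protein is unstable in the assay, I will lengthen it.

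4. I will measure activity per mole on both isolated xylan and straw. All dosing will be molar, since matching activity units would mean adding unequal numbers of molecules.

5. I will titrate each protein into the same cellulase mixture across at least two orders of magnitude, crowding points at the low end. I will use our intended solids loading, because CBM benefits can shrink at high solids.

6. I will interpolate the dose D giving equal glucose at 48 hours, for several targets and with uncertainties. Near a plateau, small yield differences become large dose ratios.

7. I will calculate D(domain alone)/D(whole) for the net benefit of CBM plus linker, and D(mutant)/D(domain alone) for the leftover linker's effect. Multiplied together, they give what the freezer pair would have shown.

If the second ratio is near one, the controls agree. If it is clearly higher, my supervisor gets the net benefit first, with both ratios shown. I should add that neither isolates the CBM perfectly, since a linker with a free end may behave differently.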